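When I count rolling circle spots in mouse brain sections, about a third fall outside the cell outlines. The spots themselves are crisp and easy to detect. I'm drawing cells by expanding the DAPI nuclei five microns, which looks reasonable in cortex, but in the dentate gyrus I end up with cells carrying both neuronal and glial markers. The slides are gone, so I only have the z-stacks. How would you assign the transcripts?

I'd segment the nuclei in 3D, then let the transcripts define the cells using Baysor with those nuclei as a prior. Dentate granule cells are so tightly packed that a five micron expansion captures neighboring glia, especially if you're working from a projection.

Run Cellpose on the DAPI stacks with the correct z spacing, and check the granule layer by eye for merged nuclei. Give Baysor each spot's gene and x, y and z coordinates in microns, starting with a scale near five microns and a prior confidence of 0.5. If your panel is small or the counts are sparse, pciSeq is a better fit, provided you have a matching single-cell reference.

Try one dentate crop first, and compare it with counts from the nuclei alone. If the mixed cells disappear with nuclear counts, expansion was the cause. If they persist, look for merged nuclei, cells overlapping in z, or misregistration between rounds. Score each method on transcripts per cell and on how often exclusive markers, such as Prox1 and Aqp4, share a cell. Your fallback is a one to two micron 3D expansion that stops at neighbors.

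Don't force every spot into a cell. A third outside is unsurprising in brain, where plenty of RNA sits in dendrites and glial processes, and you can analyze those spots by layer as neuropil.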